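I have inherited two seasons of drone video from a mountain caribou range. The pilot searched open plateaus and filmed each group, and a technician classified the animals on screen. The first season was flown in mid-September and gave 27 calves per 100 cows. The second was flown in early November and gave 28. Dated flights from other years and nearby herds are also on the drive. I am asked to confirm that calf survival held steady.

I should put both seasons on a common date, with uncertainty, before calling anything steady. Sharp video helps classify the animals filmed, but it misses those under trees. If mothers reach the plateau groups late, the ratio can rise as calves die. That explanation is unproven, but a seasonal rise could be hiding a worse second year.

I will regress the archived drone ratios on day of year and year, with a random herd intercept, separately for periods of increase and decrease. I need flight dates that have not simply crept later every year.

Taking the day coefficient as b, I will compute observed ratio − b × (flight day − reference day), using an October reference. Then I will redo it at each confidence limit, even if the interval spans zero, and include sampling error by resampling groups.

My flights are about 50 days apart. If b were 0.2, the apparent gain of one would become a loss of nine. That is only an illustration, and drones need their own estimate. If my final range covers both no change and a serious drop, I will say that the footage cannot confirm stability.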